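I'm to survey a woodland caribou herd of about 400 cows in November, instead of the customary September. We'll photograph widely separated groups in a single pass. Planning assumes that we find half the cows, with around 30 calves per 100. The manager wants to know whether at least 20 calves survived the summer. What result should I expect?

Double counting is unlikely with one pass over groups so far apart. The change of month gives me more pause, since a changing mix of sampled individuals can fake a trend. Plaque bacteria can seem to gain genes over centuries merely because older samples more often hold a sister species. Likewise, caribou ratios can rise while autumn deaths continue, possibly as mothers belatedly join visible groups. To compare years, I'd need a fitted date effect and its uncertainty, and couldn't call lateness conservative.

But I'm being asked for a minimum number. Every calf photographed in November survived the summer, however recently it came into view. I expect about 60, perhaps more. I'll fly as planned, count distinct calves, and answer yes if the unadjusted total reaches 20.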